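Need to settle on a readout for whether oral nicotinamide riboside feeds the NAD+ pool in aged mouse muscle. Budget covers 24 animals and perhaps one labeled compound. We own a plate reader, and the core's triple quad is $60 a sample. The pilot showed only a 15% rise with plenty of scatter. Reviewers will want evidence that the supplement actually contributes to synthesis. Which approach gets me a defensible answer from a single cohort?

Use a stable isotope tracer and measure labeled and total muscle NAD+ on the triple quad. Enrichment has almost no background, whereas a plate assay would struggle with a scattered 15% rise and cannot identify its source.

Buy NR labeled on both the nicotinamide and the ribose. Doubly labeled NAD+ supports intact incorporation, while nicotinamide-only labeling indicates cleavage and salvage. Expect mostly the latter, which still shows that the supplement feeds synthesis. Ring-only labeling is a cheaper option if the route does not matter.

I would randomize six mice to vehicle and six each to collection 2, 8 and 24 hours after a gavage at your pilot dose, typically 200 to 400 mg/kg. Stagger dosing so that collections fall at the same time of day. If your claim concerns chronic supplementation, give unlabeled NR first and make the last dose the tracer.

Freeze-clamp muscle immediately, extract cold, and use an internal standard whose mass does not overlap the tracer products. Correct for natural isotope abundance and report both enrichment and pmol per mg, since labeling can rise without the pool growing.

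The 24 muscle samples will cost $1,440 plus standards and setup. Have the core test spare pilot tissue first, and bank liver and plasma to confirm delivery if muscle labeling is weak.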